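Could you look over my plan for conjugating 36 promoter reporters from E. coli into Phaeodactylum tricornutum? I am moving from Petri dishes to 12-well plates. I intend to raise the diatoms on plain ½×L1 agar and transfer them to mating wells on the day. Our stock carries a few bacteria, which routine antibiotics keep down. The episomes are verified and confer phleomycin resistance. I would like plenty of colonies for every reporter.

Run as written, your screen would probably give about half the colonies it could, and you might blame the small wells. Diatoms grown with 5% LB before mating yield roughly twice the exconjugants per cell, and four days on that agar also roughly doubles the harvest. Your few bacteria are no reason to forgo this.

Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Fill the wells with this and grow the diatoms directly in them, seeding 4 × 10⁷ per well the day before mating. Keep them lit at 18°C. You can start up to four days ahead, halving the inoculum for each extra day.

Check microscopically for bacterial overgrowth, overlay with 50 µL of hundredfold-concentrated donor, dry, and incubate for 90 minutes at 30°C in darkness. Allow two days of recovery, then select on ½×L1 with 20 µg/mL phleomycin for 7–10 days, alongside a no-donor control.

Evidence across strains is lacking, so test one reporter with equal numbers of diatoms grown each way.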